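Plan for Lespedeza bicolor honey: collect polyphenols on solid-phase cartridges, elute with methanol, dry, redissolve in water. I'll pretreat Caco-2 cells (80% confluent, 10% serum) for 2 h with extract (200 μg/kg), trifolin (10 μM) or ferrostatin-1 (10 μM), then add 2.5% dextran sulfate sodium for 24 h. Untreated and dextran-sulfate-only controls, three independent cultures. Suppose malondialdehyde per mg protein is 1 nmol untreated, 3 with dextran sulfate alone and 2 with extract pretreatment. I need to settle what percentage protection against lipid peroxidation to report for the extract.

Malondialdehyde is usually measured as a coloured or fluorescent thiobarbituric acid adduct, here divided by protein. Protection refers to the part induced by dextran sulfate, which is 3 − 1 = 2 nmol/mg. An inactive extract would leave the reading near 3, unless it altered the measurement in some other way.

Toxicity is one possibility, since loss of the most damaged cells could leave a healthier-looking remainder. However, 200 μg/kg, taken as per kilogram of medium, is only about 0.2 μg/mL, or roughly micromolar or less in total polyphenols. That is very unlikely to kill Caco-2 cells in 10% serum. Normalising to protein also accounts for simple differences in cell number, and toxic stress would more often raise malondialdehyde. Trifolin and ferrostatin-1 are in separate groups and do not enter this calculation.

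Chemical interference is the other possibility. Honey sugars can give colour with thiobarbituric acid, but the cartridge step removes most of them, and residual colour would hide protection. Polyphenols can inflate protein readings, but lowering the result from 3 to 2 would require 50% more apparent protein, far beyond what traces carried over with washed cells could supply. The methanol has been evaporated.

The figure to report is therefore (3 − 2)/(3 − 1) × 100 = 50% protection, defined as prevention of half the dextran-sulfate-induced rise in malondialdehyde. Total malondialdehyde is 33% lower than with dextran sulfate alone and remains twice the untreated level.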